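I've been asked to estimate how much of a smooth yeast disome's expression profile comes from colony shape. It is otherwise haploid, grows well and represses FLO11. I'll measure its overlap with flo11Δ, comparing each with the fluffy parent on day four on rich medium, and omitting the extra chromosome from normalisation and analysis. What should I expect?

Doubled gene dosage won't skew the normalisation, since that chromosome is excluded. What bothers me is equating the loss of a protein with the loss of one trait. Shared parts make functions fail together, inflating whichever one I meant to study. The regulator YAP is like this: a mutation aimed at its partner TEAD also weakens its association with SRF, and TEAD gets the credit.

Here, deleting FLO11 flattens the colony but also shifts many genes, including its own regulators, probably through feedback. My disome represses FLO11 too, so I expect many of its strongest changes to recur, tempting me to blame shape.

Smoothness alone can change very little. I'll add two independent cis3Δ isolates, check that they're smooth with FLO11 largely preserved, and base my estimate on them. Overlap with flo11Δ alone I'll report as consistent with reduced Flo11.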